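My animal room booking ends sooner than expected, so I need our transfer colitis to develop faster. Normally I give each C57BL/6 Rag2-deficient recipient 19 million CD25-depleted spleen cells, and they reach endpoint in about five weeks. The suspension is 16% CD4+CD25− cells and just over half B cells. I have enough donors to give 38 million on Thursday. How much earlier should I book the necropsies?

Stay at 19 million, because doubling may prevent colitis altogether. Multiplying by 0.16 shows that you would go from about 3 million to 6 million conventional CD4 cells. At that number, with B cells and the CD25−Foxp3+ cells that depletion misses, the graft can rebuild enough Tregs to keep mice healthy for months. If you need more T cells, purify CD4 cells or remove the B cells. The threshold is poorly mapped, so try any new dose alongside your usual one and compare colon sections around day 28.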